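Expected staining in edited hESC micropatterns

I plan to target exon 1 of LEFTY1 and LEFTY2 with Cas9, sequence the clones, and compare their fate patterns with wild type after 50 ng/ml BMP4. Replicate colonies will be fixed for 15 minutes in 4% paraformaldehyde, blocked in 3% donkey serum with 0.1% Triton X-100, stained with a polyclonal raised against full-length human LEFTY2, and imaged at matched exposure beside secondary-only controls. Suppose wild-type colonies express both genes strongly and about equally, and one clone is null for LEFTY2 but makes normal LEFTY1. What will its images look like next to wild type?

A polyclonal raised against a full-length protein contains antibodies to multiple epitopes, and it stains any protein that shares them. Human LEFTY1 and LEFTY2 are about 96% identical in amino acid sequence. For the clone to look blank while still making LEFTY1, nearly all the antibody binding would have to depend on the few residues that differ. That is very unlikely for a polyclonal that has not been deliberately depleted against LEFTY1, so your stain should report the two proteins together.

The LEFTY2-null colonies will therefore still stain clearly above the secondary-only controls, but will probably look dimmer than wild type at matched exposure. Since the two genes normally contribute about equally and LEFTY1 is made normally, a rough expectation is half the wild-type signal after background subtraction. It could be somewhat higher if losing one Nodal inhibitor increases Nodal signalling and thereby raises LEFTY1 expression.

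The remaining stain should have the same cytoplasmic, often punctate appearance expected of a secreted protein, and should lie in broadly the same regions of the colony, because both genes respond to Nodal. A positive image is entirely consistent with a successful LEFTY2 knockout, with the residual signal coming from LEFTY1 and your sequencing establishing the genotype.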